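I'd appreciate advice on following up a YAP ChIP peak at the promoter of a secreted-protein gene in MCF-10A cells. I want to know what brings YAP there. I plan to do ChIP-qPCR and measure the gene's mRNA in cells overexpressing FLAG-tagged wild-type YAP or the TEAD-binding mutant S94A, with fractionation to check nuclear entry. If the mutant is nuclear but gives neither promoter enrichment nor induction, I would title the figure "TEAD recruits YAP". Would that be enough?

The customary move is to treat loss of the S94A signal as loss of recruitment by TEAD, and its flaw is that the mutation affects more than TEAD binding. It also weakens YAP's association with serum response factor (SRF). Nuclear entry says nothing about that interaction, so your result would show only that recruitment needs this region of YAP.

In your cell line, S94A fails to induce IL6 or mammospheres, while TEAD depletion in cells overexpressing wild-type YAP raises both. I would test your promoter as follows.

1. Introduce control shRNA or shRNA targeting TEAD1, TEAD3 and TEAD4 into the wild-type FLAG-YAP cells. This comparison carries the most weight, since YAP itself is unaltered.
2. Put the same shRNAs into empty-vector cells. TEAD also acts without YAP, so the gene's baseline expression may move.
3. Confirm that knockdown reduces CYR61 and ANKRD1 mRNA.
4. Perform FLAG ChIP-qPCR on all four groups, with your usual input and negative-region controls.
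5. Measure your gene's mRNA in parallel, comparing YAP with vector under each shRNA.
6. Judge occupancy and induction separately, asking of each whether it survives knockdown.

You may wonder why the mutant and the knockdown disagree for IL6. Depleting SRF reduces both YAP-induced IL6 and YAP occupancy at that promoter, which makes lost recruitment by SRF the likely reason S94A fails. It is still possible that YAP works through the TEAD left after knockdown. Your decision does not hang on resolving this, because under either explanation the mutant alone cannot name the recruiting partner.

Keep your title if TEAD depletion removes YAP from the promoter. If YAP stays bound and still induces the gene, change it to "Recruitment requires the S94 region of YAP".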